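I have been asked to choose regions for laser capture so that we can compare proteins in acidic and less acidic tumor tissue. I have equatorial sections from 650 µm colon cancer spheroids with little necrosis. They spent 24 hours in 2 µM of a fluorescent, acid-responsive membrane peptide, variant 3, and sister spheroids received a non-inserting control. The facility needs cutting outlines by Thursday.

If I assumed this pHLIP probe faded inward, I would cut the wrong tissue. Over a day, acid-dependent retention should outweigh poor penetration, leaving a moderate nonspecific rim, a dip around 50-100 µm deep, and a far brighter core. I will plot both peptides in background-subtracted 20 µm bins and outline as acidic the region past the dip where only pHLIP climbs. The dip supplies my less acidic comparison. Since this pattern comes from one colorectal line, I will confirm that our cores lack control signal before cutting.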